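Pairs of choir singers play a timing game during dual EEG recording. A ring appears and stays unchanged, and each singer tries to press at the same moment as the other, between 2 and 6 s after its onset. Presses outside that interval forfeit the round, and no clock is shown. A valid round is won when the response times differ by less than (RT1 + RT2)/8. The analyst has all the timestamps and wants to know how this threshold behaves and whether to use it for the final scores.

Keep the conventional rule and score the rounds as planned. The reason follows from how the presses are generated.

Each response time (RT) is the interval from the ring's onset to a press. If the pair's mean on a round is m, the margin is 2m/8, or m/4. The gap, meanwhile, depends on how far apart the singers aimed and how variable their timing is.

Trouble arises when players are free to react immediately. Quick reactions cluster near 0.3 s, often within a few tens of milliseconds of each other, so they can fit the 75 ms margin without any anticipation. Such games call for a warning that speed makes the task harder and a margin of (A1 + A2)/8, where A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise.

Here, however, any press before 2 s forfeits the round, so racing always loses. The ring also stays unchanged, leaving no later signal to react to. Every valid RT exceeds 1.6 s, which gives A1 = RT1 and A2 = RT2. The adjusted rule would return exactly the same scores.

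Proceed in the usual way:

1. Compute both RTs in seconds from ring onset.
2. Mark the round as lost if either press is missing or outside the permitted interval.
3. For the remaining rounds, award a win when |RT1 − RT2| < (RT1 + RT2)/8. Presses at 2.8 and 3.2 s, for example, would win because 0.4 s is below 0.75 s.
4. Divide each pair's wins by the rounds played.
5. Report RT distributions and raw gaps too, since longer waits earn wider margins.

Findings from these games are mixed across laboratories, and wins may not track coordination everywhere. Check yours by rescoring singers who never played together, whom real partners should beat.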